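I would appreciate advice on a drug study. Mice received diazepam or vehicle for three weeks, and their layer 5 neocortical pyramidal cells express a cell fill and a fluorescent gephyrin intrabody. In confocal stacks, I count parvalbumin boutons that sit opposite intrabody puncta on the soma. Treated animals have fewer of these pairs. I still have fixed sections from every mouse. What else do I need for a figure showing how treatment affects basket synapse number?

You need a count that does not depend on the intrabody. Your result could reflect fewer synapses, or the same synapses holding less gephyrin. Even without treatment, more than half of apposed parvalbumin boutons can lack intrabody signal in confocal images. Some are bystanders, but roughly a fifth to a third of true somatic inhibitory synapses can also lack detectable gephyrin. The visible ones tend to have much larger boutons.

1. Label your remaining sections for parvalbumin, VGAT and the GABA-A receptor α1 subunit, alongside the fill and intrabody.
2. Blind the files and switch off the intrabody display. Trace each soma and collect every touching bouton positive for parvalbumin and VGAT. A whole layer 5 soma should have somewhere around 125.
3. Rerun the detection across a range of minimum volumes, because a high minimum selectively drops gephyrin-negative terminals.
4. Call a contact a synapse when α1 is sandwiched between the terminal and that soma. Validate the permitted gap against images with one channel displaced.
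5. Restore the intrabody display and classify gephyrin as detected or undetected after viewing the full depth of each contact. Bright dendritic puncta at the same depth argue against poor labelling.
6. Show three panels, for appositions, receptor-confirmed synapses and the gephyrin-positive fraction, with values by cell and mouse. Use neither a fixed multiplier nor thresholds tuned for complete colocalisation.

If only the fraction falls, describe a reduction in detectable gephyrin, which does not establish that those synapses are silent. If appositions and confirmed synapses fall too, synapse loss is more plausible. Diazepam may also alter receptor levels, so interpret a fall in α1 alone cautiously.

The supporting evidence is limited and other groups' results vary. Test it in your material by inspecting negative contacts from both groups with array tomography or serial electron microscopy.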